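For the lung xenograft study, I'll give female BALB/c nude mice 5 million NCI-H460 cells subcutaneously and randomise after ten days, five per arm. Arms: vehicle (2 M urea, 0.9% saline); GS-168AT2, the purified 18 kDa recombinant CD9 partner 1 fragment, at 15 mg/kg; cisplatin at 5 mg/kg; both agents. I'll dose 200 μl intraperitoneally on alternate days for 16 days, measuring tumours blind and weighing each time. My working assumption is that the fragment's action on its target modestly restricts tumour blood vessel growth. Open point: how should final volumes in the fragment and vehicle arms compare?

Let's start with what goes into the syringe. Each fragment dose is about 300 μg of protein in a strongly hyperosmolar vehicle. The urea may irritate the peritoneum, but it disperses quickly, and both arms receive it with the same saline and handling. It can also form cyanate and carbamylate the fragment, although fresh, cold solutions should lose little activity.

Could any recombinant preparation slow these tumours? The protein load itself is small beside the mouse's own plasma protein, and nude mice mount poor T-dependent responses to it. They do retain macrophages and NK cells, so endotoxin is the credible impurity. However, tumour inhibition generally takes microgram-scale doses. At an illustrative 10 EU/mg, we would inject roughly 0.3 ng, thousands of times less, and repeated dosing induces tolerance. We would need a badly contaminated batch, which nothing here suggests and a routine endotoxin assay would reveal.

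On your assumption, we should see modestly smaller final tumours with the fragment, perhaps 20–40% below vehicle as a rough estimate. H460 grows fast and depends on new vessels, so we expect continued but slower growth, with individual volumes overlapping between the two arms of five.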